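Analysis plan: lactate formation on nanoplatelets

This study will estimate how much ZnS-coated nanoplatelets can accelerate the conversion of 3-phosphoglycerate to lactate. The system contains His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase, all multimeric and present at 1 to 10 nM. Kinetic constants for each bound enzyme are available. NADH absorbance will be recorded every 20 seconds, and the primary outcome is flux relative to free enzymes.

A quick estimate from premixed enzymes could understate the attainable acceleration. These proteins bridge platelets rapidly and tightly, so their order of arrival probably shapes the clusters. We expect pathway order to exceed premixing, and reverse order to fall below it. Because results differ among laboratories, we will test that ranking using five preparations.

1. Buffered platelets will receive mutase, enolase, kinase and dehydrogenase in turn, with gentle mixing and a 10-minute wait after each.
2. The same sequence will be used with a quarter of the platelets preceding each enzyme, all additions being 10 minutes apart. This helps further on quantum dots but is unproven on platelets.
3. Platelets will receive the enzymes in reverse sequence.
4. Premixed enzymes will receive platelets last.
5. Enzymes will receive buffer alone.

Enzyme concentrations and final incubation will be identical. Three independent assemblies of each will be assayed without shaking. We will divide each early linear slope by the free-enzyme mean, report the ratios with uncertainty, and use the fastest preparation for a platelet titration.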